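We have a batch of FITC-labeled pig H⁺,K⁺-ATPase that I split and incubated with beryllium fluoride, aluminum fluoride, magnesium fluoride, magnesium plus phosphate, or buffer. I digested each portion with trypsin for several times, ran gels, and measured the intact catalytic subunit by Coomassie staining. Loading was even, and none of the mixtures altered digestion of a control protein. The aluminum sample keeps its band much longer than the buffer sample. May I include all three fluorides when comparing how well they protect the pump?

Yes, include all three. Aluminum fluoride causes trouble when conformation is inferred from FITC emission, because it can quench the dye strongly and nonspecifically, unnoticed by fluoride-free or unlabeled controls. In that experiment, you would compare only beryllium and magnesium fluoride with true E2P. Your numbers come from Coomassie staining, which measures protein whether or not the attached fluorescein is bright.

Proceed with the ordinary analysis. Subtract local background from each band, confirm that the intensities are within the stain's linear range, and divide by the undigested band for the same condition. If the loss is approximately exponential, fit the fraction remaining to exp(−kt). Report protection as k in buffer divided by k with ligand, with uncertainty from independent digests.

Compare each fluoride with your magnesium plus phosphate sample, which provides the E2P reference. Your control protein argues against direct inhibition of trypsin, so the persistent aluminum band can be read as protection of the pump. Similar protection suggests similar exposure of cleavage sites, although it does not establish identical structures.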